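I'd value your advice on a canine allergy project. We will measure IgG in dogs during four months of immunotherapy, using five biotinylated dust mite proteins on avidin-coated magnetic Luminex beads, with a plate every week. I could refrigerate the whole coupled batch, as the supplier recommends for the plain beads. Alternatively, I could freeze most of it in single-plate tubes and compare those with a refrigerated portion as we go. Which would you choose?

Take the second option. With HIV and SIV antigens on this kind of bead, weeks of refrigeration can drive some signals up and others down, and biotinylated antigens can be particularly erratic. Those beads also tolerate a day at −80°C and one thaw. Neither finding automatically applies to mite proteins, and splitting the batch lets you check both.

The supplier's advice concerns beads without your proteins on them. If you simply followed it and one allergen's signal crept upward, you might credit the therapy. A common correction for each plate would not remove an error peculiar to that allergen.

**On coupling day,** block and suspend the beads without delay in PBS, pH 7.4, with 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide. Move the single-plate tubes to −80°C and the comparison portion to 4°C. Include all five allergens and, if available, an antigen you know to be robust. Aliquot and freeze a positive dog serum pool, and save protein for another coupling.

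**At 24 hours,** thaw one bead tube and run it beside the refrigerated beads, on the same plate, against a triplicate dilution series of newly thawed pool. A discrepancy beyond replicate spread suggests that freezing harms that protein. For any such allergen, plan on small couplings used promptly.

**At four to six weeks,** repeat the assay with freshly coupled beads alongside. This is the deciding plate. If the stored sets have only now diverged, storage matters, and the one matching the fresh beads is the one to trust. If all three agree, refrigeration is adequate for that long, and any drift calls for a look at your sera or detection antibody.

**Throughout the project,** log each allergen's control for gains and losses, and discard thawed leftovers. Use one month at 4°C and six months at −80°C as provisional ceilings.

Wherever the frozen tubes keep their signal better, use them for all the dogs' visits.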